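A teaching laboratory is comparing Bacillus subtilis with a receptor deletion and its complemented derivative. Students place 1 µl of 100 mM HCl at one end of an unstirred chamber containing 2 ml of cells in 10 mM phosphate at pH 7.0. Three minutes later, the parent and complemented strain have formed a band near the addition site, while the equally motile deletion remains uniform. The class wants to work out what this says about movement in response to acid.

A band reflects both the local gradient and any change in background pH. When added acid shifts the entire chamber, those effects are confounded, and filming immediate escape from a tiny source is needed to separate them.

Here the mixed dose is 100 mM × 1/2001, or 0.05 mM. This phosphate absorbs roughly 5 mM acid per pH unit, so the background falls by only about 0.05/5 = 0.01 unit. The stimulus is therefore local. Score the bands as usual across replicate chambers, and conclude that the receptor contributes to acid avoidance under these conditions.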